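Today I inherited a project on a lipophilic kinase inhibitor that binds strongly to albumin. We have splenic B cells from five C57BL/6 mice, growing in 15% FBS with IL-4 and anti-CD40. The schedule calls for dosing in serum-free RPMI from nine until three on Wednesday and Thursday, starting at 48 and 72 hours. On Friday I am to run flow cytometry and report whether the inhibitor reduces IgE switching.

I should add 100 ng/mL dexamethasone, about 255 nM, to inhibitor and vehicle wells during both dosing windows. Taking away FBS also takes away glucocorticoids that support IgE switching. Keeping IL-4 and anti-CD40 present will not cover that loss, and IgG1 will barely register it. Dexamethasone restores the support without introducing albumin.

That dose is only a starting point. For each spleen, I will also run inhibitor-free wells with uninterrupted serum or with pulses containing 0, 30, 100 or 300 ng/mL steroid. Every well gets equal solvent and washes, followed by serum medium at three o'clock.

On Friday, one minute in 0.1% trypsin will remove receptor-bound IgE before I quench with cold serum, fix, and stain intracellularly for IgE and IgG1. IgE recovery is (steroid pulse − plain pulse) / (uninterrupted serum − plain pulse). I will carry forward the dose closest to one, watching for overshoot and slightly raised IgG1.

I also want inhibitor wells without steroid, because this drug might block the steroid's contribution, as IκB kinase inhibition does.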